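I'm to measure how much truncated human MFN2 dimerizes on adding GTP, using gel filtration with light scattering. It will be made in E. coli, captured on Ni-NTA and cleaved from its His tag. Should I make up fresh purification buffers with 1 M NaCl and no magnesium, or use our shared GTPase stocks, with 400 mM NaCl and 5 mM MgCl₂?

Tags can cause spurious association, but mine will be gone before the assay.

What bothers me more is that I'll be adding something the protein has already been bathed in. Whenever a sample's source supplies the stimulus, the untreated control may be treated already, and even an essential factor seems to do little. Glioblastoma cells grown with platelet lysate are like this: the supplement switches on interferon signalling, which probably shrinks the apparent response to test compounds.

My supplier would be the bacterial cytoplasm, which is rich in GTP. Whether nucleotide survives purification depends on the protein, and MFN2 is known to keep it. From the shared stocks it emerges loaded and mostly dimeric. I'd see dimers with and without GTP, and might decide that assembly hardly needs nucleotide.

So I'll make fresh buffers, changing both salt and magnesium, since their separate contributions are unknown. Working at 4 °C and pH 7.5 without magnesium, I'll use 1 M NaCl for lysis and Ni-NTA, then dialyze overnight against 800 mM NaCl while cleaving the tag. Only at gel filtration will I bring in 150 mM KCl and 5 mM MgCl₂. Before adding GTP, I'll confirm a mass near 50 kDa and, because monomers can also hold GDP, check a denatured aliquot for nucleotide by HPLC.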